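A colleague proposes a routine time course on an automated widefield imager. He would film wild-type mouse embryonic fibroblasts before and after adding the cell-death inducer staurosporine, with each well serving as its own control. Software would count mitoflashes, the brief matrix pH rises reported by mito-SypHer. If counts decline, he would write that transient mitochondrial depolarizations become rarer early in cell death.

Most people would first normalize each well's count to its baseline. However, staurosporine lowers the fraction of depolarizations with a detectable flash in these fibroblasts, so even normalized counts can fall without depolarizations becoming rarer. Findings on such flash loss vary among labs, and he should check his own wells. He should film the potential dye TMRM (20 nM) alongside SypHer, pick a few dozen reversible drops per condition from TMRM alone, and score each for a flash. I would approve the plan once it reports depolarization frequency and that fraction, before and after treatment.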